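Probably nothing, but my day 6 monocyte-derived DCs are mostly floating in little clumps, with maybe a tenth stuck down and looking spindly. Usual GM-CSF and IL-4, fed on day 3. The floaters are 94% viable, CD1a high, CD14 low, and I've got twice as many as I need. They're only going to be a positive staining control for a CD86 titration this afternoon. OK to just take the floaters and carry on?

Yes, take the floaters and carry on. Loose clumps of CD1a high, CD14 low cells are just what you want on day 6, and a few spindly adherent cells are normal.

Collect them with a gentle rinse, pipette to break up the clumps, and Fc block before staining. Keep the cell number and volume constant across the dilutions, and include a viability dye and an unstained tube.

Immature DCs are usually low to intermediate for CD86, so expect a moderate shift. Spiking in some lymphocytes, if you have them, gives you a largely negative population for calculating the stain index. If your real samples will be mature DCs, give the spare cells 100 ng/ml LPS overnight and check tomorrow that your chosen dilution still saturates and stays on scale.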